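A crawling nematode bends in two ways, with regular travelling waves and with turns. When the waves strengthen, turning tends to weaken, so a score of overall bending can stay flat while the animal's movement changes markedly.

In blood-vessel cells, a weak ligand may activate the receptor TIE2 only where cells touch. A whole-cell blot barely moves, probably because most of the receptor remains inactive. Both measurements blend a response with something that doesn't share it.

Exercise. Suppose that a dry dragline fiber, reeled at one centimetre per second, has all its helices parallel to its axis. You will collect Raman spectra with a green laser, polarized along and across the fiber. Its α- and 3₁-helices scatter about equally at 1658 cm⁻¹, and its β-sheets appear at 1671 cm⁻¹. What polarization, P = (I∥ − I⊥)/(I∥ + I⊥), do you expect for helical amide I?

Solution. Two structures feed one measurement, which therefore reports their weighted average. An indifferent partner, like inactive receptor, weakens a signal, while an opposing one, like turning, can abolish it. Which applies here must be looked up: axial α-helices give roughly +0.71, and axial 3₁-helices −0.73. Expect P near zero, just as for random helices. This is the probable explanation for flat amide I in one real silk.

To distinguish coexisting aligned helices from disorder, measure the other helical bands. Fit amide III with about six components, including 1266 and 1241 cm⁻¹, and fit 1416 cm⁻¹ with its neighbours. If 1266 and 1416 are clearly polarized, infer orientation. Do not lean on 1241 alone, since it contains sheet signal. An answer of "consistent with random" requires all these bands to be isotropic too, within small errors.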